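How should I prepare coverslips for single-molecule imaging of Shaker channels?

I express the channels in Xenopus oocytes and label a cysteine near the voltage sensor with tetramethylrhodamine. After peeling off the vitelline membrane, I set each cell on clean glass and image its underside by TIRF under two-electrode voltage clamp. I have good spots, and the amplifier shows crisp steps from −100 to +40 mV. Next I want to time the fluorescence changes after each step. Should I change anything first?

Yes, put a saline-filled polymer cushion under the oocyte. Bare membrane seals to clean glass, so the patch you image charges through a large resistance and lags behind those crisp steps. Albumin reduces sticking but adds only a few nanometres. You need a conducting gap that still fits inside the roughly 100 nm evanescent field.

Use polyethylenimine (PEI) of molecular weight about 750,000, even though its positive charge suggests glue. Cover piranha-cleaned glass for 30 minutes with about 8.6 mg/mL PEI in recording saline at pH 7.4. That is 200 mM, taken as monomer units. Rinse extensively with saline, keep the chamber full and lower the peeled oocyte in.

Before timing anything, stain spare oocytes with di-8-ANEPPS and record step responses from their undersides on coated and bare glass. Charging should be several times faster than your fastest transition. Otherwise, adjust the coating or reduce the contact area. Check that single spots remain visible and average to the macroscopic response. Submillisecond clamping on PEI is not established, so verify fast kinetics by cut-open voltage-clamp fluorimetry.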